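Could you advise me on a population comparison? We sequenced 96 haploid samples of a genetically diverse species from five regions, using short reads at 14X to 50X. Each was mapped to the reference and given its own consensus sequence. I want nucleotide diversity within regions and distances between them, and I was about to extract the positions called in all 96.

Skip that extraction. Shallow genomes look artificially like the reference, and variable positions fail most often, so demanding 96 calls can conceal the bias while discarding most variation.

Instead, plot each genome's distance to the reference, and to a fixed panel equally related to all regions, against depth. Keep genomes above the depth where distance levels off. For each pair, divide differences by all positions both have called, including invariant ones, regardless of gaps in other samples. Average within and between regions. Compare shallower genomes only with similarly shallow ones, reporting relative diversity.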